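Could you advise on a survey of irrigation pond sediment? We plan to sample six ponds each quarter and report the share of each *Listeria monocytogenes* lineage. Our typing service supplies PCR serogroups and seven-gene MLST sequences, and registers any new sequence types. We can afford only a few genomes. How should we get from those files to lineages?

The tempting route converts a marker into an identity in a habitat where that conversion may never have been checked. Unexpected carriers then swell the expected group. A genetic switch used to target the mouse thalamus, for instance, also marks some cortical neurons at birth. For you, reading IIb as lineage I could hide lineage III.

Lineage III can carry ORF2819, the IIb marker, and can be common in fruit packinghouses. For sediment that is only a suspicion, which your sequences can test. Types sharing six alleles with a member of an established clonal complex normally take its lineage. For the rest, align the seven concatenated genes and build a neighbor-joining tree with references from all four lineages. Follow the tree, and spend your genomes on doubtful placements.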